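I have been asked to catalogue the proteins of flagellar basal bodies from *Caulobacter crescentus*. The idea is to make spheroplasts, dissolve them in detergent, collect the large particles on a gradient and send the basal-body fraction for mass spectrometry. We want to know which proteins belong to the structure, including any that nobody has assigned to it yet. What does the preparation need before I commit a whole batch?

Anything that travels with the basal bodies will enter my catalogue. In one *Porphyromonas gingivalis* strain, using lysozyme before lysis leaves PorK/N rings buried among OmpA-like proteins, while a later digest and wash makes them dominant. I can't assume either outcome in *Caulobacter*, so I will first see what my usual fraction contains.

If OmpA-like proteins swamp it, I will lyse a small portion of cells in 1% dodecyl maltoside (DDM), clarify, and spin the supernatant at 142,000 × g for 40 min. I will resuspend the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA and protease inhibitors, digest with 0.5 mg/mL lysozyme for 15 min at 37 °C, and pellet again.

Equal proportions of both pellets and the last supernatant will go on one gel, with known basal-body proteins tracked by mass spectrometry. Losing real subunits would shorten my list, so their loss would call for a milder buffer. I will scale up only if they stay pelleted and full-length while the contaminants wash out.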